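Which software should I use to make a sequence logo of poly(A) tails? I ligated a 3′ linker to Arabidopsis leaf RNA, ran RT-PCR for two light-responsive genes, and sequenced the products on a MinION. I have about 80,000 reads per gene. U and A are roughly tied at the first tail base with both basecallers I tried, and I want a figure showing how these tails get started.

Any logo tool will do, but verify that U first. Linker ligation and PCR can yield a strong first-position U signal that other preparations barely show, and both basecallers saw the same library. Prepare ribodepleted RNA-seq from the same leaf RNA, find reads crossing each genome-checked UTR end, and compare the frequency and position of U gene by gene. A few dozen such reads distinguish half from a few percent. If the pattern recurs, interpret it. Until then, label the logo as amplicon data that may be technical, and claim nothing about how tails begin.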